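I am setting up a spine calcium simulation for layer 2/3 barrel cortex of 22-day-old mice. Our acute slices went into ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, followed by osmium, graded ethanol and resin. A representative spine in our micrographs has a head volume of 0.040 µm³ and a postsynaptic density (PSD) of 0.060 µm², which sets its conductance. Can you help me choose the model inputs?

Most people would enter those measurements directly, but that could overstate calcium rises about 1.8-fold, because this preparation can shrink heads while PSDs hold their size. Expanding everything instead adds roughly 50% to conductance.

Treat the two individually. Use ×1.22 for head diameter and ×1.81 for volume, giving 0.072 µm³, and leave the PSD at 0.060 µm².

The evidence is mixed across labs, so run both geometries. Then split fresh tissue between your protocol and high-pressure freezing, and compare head areas and PSD lengths separately to obtain your own factors.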